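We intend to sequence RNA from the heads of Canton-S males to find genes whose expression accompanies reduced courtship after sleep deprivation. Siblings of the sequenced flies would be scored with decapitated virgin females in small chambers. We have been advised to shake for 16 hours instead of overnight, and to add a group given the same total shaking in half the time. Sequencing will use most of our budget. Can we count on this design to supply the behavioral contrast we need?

Yes. Sixteen hours of shaking severely impairs courtship in these males, while the same total delivered in 8 hours leaves them courting much more. The design follows from how each sample is produced.

First, the expression contrast can only track a deficit if the flies have one. With lights-on at ZT0 and lights-off at ZT12, shaking over ZT12-ZT0 leaves morning courtship roughly intact, so you would be sequencing males that court normally. ZT16-ZT4 reduces courtship, but the strong deficit takes 16 hours. Use ZT12-ZT4.

Second, a shaken fly has both lost sleep and been jolted, and either could change transcription. The amount of jolting is:

Total shaking = window in minutes × seconds shaken per minute.

At 15 seconds per minute, the long window gives 960 × 15 = 14,400 seconds. To match this in 480 minutes, you need 14,400 / 480 = 30 seconds per minute. Males on that shorter schedule lose less sleep and show no rebound, whereas the 16-hour males do rebound.

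Third, behavior and expression both vary over the day, so the windows must end together. That fixes the shorter one at ZT20-ZT4. Keep an undisturbed group on the same light cycle.

Fourth, at about ZT4.5, freeze males from all three groups and give their siblings a 10-minute courtship assay. Record walking too, because the 16-hour males move more slowly, and your genes may relate to that broader impairment.

Finally, form the contrasts. Long minus undisturbed gives the net effect of treatment. Long minus short gives the difference at equal total shaking. That difference could still include stress or fatigue from the longer disturbance, so assigning a gene to sleep loss alone would require a non-mechanical deprivation method.

Sequence replicate pools from all three groups, and shortlist the genes that change in the same direction in both contrasts.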